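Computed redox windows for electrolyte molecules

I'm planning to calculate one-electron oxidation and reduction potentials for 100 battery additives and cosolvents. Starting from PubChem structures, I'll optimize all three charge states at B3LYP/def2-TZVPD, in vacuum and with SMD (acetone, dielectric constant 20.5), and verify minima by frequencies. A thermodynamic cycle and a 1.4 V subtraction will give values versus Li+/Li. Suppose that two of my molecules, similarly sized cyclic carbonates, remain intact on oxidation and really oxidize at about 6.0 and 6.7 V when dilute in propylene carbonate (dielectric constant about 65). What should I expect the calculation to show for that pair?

A continuum calculation of this kind works best for a dilute, compact molecule that keeps its structure on electron transfer and has no strong specific interaction with its surroundings. The two carbonates fit that description reasonably well. Oxidation coupled to proton transfer or ring opening can lower real electrolyte potentials considerably, but these molecules are stipulated to remain intact.

The apparent mismatch is the dielectric constant, 20.5 against 65. Electrostatic solvation, however, scales approximately as 1 − 1/ε, which is 0.951 for acetone and 0.985 for propylene carbonate. For a cation with an effective radius of roughly 3 Å, the limiting Born stabilization is about 2.4 eV, so the difference is only about 0.08 eV. Acetone should make both oxidation potentials roughly 0.1 V too high. Because the molecules are similar in size, nearly all of that cancels between them. Erasing a 0.7 V gap would require a differential error many times larger than the entire correction.

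The larger uncertainties come from B3LYP ionization energies, SMD solvation of ions and the 1.4 V reference conversion, each of which can contribute a few tenths of a volt. The reference error cancels exactly in the difference, and the others should partly cancel within one chemical family. If one carbonate is unsaturated or has a more delocalized cation, B3LYP may favour its oxidation somewhat, but probably not by enough to obscure this separation.

The calculation should therefore put the pair in the correct order, with the 6.0 V compound easier to oxidize and a gap near 0.7 V, give or take roughly 0.2–0.3 V. The absolute values should lie within roughly half a volt of 6.0 and 6.7 V, probably displaced in the same direction. The acetone model is adequate for this comparison.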